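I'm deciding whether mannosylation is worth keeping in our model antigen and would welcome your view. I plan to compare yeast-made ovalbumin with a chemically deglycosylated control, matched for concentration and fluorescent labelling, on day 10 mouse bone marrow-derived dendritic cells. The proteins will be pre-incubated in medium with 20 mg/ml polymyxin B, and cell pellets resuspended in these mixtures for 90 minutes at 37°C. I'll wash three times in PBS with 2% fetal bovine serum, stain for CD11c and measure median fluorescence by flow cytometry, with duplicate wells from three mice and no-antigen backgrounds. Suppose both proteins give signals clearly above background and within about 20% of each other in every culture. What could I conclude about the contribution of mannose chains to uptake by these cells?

The detail that worries me is the polymyxin B concentration. Endotoxin neutralisation normally uses roughly 10–50 µg/ml, whereas 20 mg/ml is about a thousand times higher, around 15 mM. Polymyxin is a cationic amphiphile that damages mammalian membranes well below that level, and your cells will be resuspended directly in it for 90 minutes. I would expect extensive permeabilisation and loss of normal endocytosis.

Your readout would conceal this. Damaged cells can still stain for CD11c, and labelled ovalbumin can enter and stick to them regardless of its glycans. You have no viability gate, and no-antigen wells only measure autofluorescence. Both proteins could therefore give clear, closely matched signals in every culture without any receptor-mediated uptake.

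As written, you could conclude nothing about the contribution of mannose chains, and I would not drop mannosylation on this result. Check whether 20 mg/ml is a unit error or the stock concentration. Then run the comparison at about 10–20 µg/ml, or with endotoxin-depleted proteins, including a viability dye, a 4°C control and mannan competition at a low antigen concentration. If live cells still take up both equally and mannan has no effect, you can conclude that mannose contributes little under those conditions.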